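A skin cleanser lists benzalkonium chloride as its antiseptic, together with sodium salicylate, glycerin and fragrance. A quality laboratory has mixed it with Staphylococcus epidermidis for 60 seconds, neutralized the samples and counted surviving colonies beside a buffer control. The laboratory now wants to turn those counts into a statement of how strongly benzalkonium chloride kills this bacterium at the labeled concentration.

Measure benzalkonium chloride by itself, then restore the other ingredients individually. The reason follows from what the counts contain.

Define R = log10(control count / survivor count). Let A be the reduction from the active alone and D the net change caused by everything else. Then R(product) = A + D. Replication sharpens this sum but never separates its terms.

Showing that the vehicle kills nothing does not make D zero. Killing depends largely on free surfactant, and aromatic anions such as salicylate can encourage cationic surfactants to form micelles. D could therefore be strongly negative.

An active-only sample supplies A. Each suspect then supplies its own difference, R(active + suspect) − A, which indicates inhibition if negative beyond replicate scatter. Subtraction requires equal active concentration, pH, soil and time, with validated neutralization. It also requires survivors, so shorten contact if both samples have none.

Finally, the recombined ingredients should reproduce R(product). Otherwise, suspect further interactions or a different active content.

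The supporting evidence is slim and concerns benzoate with cetylpyridinium chloride against a virus, so only these measurements can establish D here.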